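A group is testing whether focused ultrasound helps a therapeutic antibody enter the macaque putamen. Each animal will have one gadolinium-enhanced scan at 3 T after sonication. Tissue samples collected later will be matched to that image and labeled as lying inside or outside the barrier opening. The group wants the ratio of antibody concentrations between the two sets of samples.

**1. How could the choice of scan distort the ratio?**

MPRAGE can hide weak enhancement, placing opened tissue in the outside set. FLASH gives a flatter background, but its bright vessels can place sealed tissue in the inside set. Both errors tend to pull the ratio toward one.

**2. Which acquisition should supply the labels, and why?**

The group should use T1-SPACE, a T1-weighted 3D turbo spin echo with variable flip angles, at TR 700 ms, TE near 6.4 ms and 0.5 mm isotropic resolution. Crucially, it suppresses flowing blood, which helps distinguish escaped gadolinium from circulating gadolinium. They should keep injection and scan timing constant, register the image to a pre-contrast MPRAGE, and trace enhancement along the entire beam path.

**3. What should they verify before labeling samples?**

They should examine each focus in three planes and against the opposite hemisphere, since slow veins and choroid plexus can still be bright. The benefit is unquantified and varies between laboratories, so early sessions should include a gradient echo scan for comparison, in alternating order.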